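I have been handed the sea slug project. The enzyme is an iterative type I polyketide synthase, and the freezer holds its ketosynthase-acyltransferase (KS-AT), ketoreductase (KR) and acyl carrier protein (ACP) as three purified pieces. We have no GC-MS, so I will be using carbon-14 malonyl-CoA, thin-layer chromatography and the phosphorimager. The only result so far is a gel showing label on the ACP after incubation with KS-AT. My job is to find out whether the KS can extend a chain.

My first instinct is to mix the three pieces, but what would an empty lane mean? The gel only shows that the carrier gets loaded. A detached ACP can load well and still yield nothing with an active KS, and radioactivity cannot reveal product that never forms. I could lose weeks adjusting linkers and temperatures.

So *E. coli* holo-ACP goes into my first run, alongside ours. It evolved to find separate partners, which may explain why it can succeed. The evidence is limited to a bird enzyme, but extra lanes are cheap.

1. I will have the core facility check phosphopantetheinylation by mass, then match holo concentrations.
2. I will verify loading of both carriers, with and without AT, and check KS priming with labeled acetyl donor. If necessary, Sfp and acyl-CoAs will convert apo-ACP into acetyl-ACP and malonyl-ACP.
3. Each 50 µL gets 100 µM carrier, 5 µM KS-AT, 5 µM KR, 50 µM acetyl-CoA, 50 µM labeled malonyl-CoA and 4 mM NADPH in 50 mM phosphate, pH 7.5, with 1 mM DTT and 10% glycerol.
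4. After three hours at room temperature, I will release product with 0.35 M KOH at 65 °C for 20 minutes, acidify and extract with ethyl acetate.
5. I will run extracts beside a 3-hydroxybutyrate standard, first making sure it separates from malonate. The spot must fade with cerulenin and with a KS cysteine-to-alanine mutant, which also controls for host synthases.

A spot with either carrier means the KS works, and a spot with only the bacterial one points to our excised ACP. Two empty lanes settle nothing. I would then check that the KR reduces each acetoacetyl-ACP and consider leaving the carrier tethered. I would also try the intact synthase, since the KS fragment could be the poor partner.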